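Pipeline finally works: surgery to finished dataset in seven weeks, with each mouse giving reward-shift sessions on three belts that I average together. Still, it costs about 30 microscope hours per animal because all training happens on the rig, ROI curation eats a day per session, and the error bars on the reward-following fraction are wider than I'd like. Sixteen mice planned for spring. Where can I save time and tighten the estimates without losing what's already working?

Move training off the microscope first, and find out where the variance comes from before changing the experiment. Leave surgery and imaging settings alone.

1. Build two training treadmills with matching belts, head fixation and recorded scanner noise. Keep the last two or three training days on the rig. This could plausibly halve your microscope hours.
2. Train a Suite2p classifier on your curated sessions and review only borderline ROIs, aiming for an hour or two each. Check that it reproduces your reward-following fractions in held-out mice.
3. Split existing results by belt, order of first exposure, session order and prior days on that belt. Reward following can be much higher after the first belt, even with matched training, so your average may blend different conditions. This varies between labs, so check within your mice. If it holds, report first and later belts separately, and consider dropping the third. In spring, counterbalance which belt comes first and test it before introducing the others.
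4. Fit a binomial mixed model to the cell counts, with first versus later belt as a fixed effect and mouse and session as random effects. If mouse variance dominates, more animals help most, and two belts may suffice. If session variance dominates, keep three and require consistent anticipatory licking before each shift. If odd and even laps classify cells differently, record more laps.

Run spring as four staggered cohorts of four, checking the first against your current behaviour, cell yields and first-belt reward-following fraction. If performance drops on transfer to the microscope, add a couple of rig days before abandoning off-rig training.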